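Charged gold labelling is meant to make bacteria visible by electron microscopy in liquid. I read that it outlines cells beautifully while leaving their tiny membrane vesicles indistinct, probably because these collect too little metal. A heavy-metal counterstain brings them out.

Worm geneticists have a related difficulty. A mutation that rescues a heat-sensitive lethal defect can seem useless when rebuilt in a clean strain, possibly because helper variants are missing. Slightly cooler conditions can reveal the rescue. In each case, conditions that serve a strong signal conceal a faint one.

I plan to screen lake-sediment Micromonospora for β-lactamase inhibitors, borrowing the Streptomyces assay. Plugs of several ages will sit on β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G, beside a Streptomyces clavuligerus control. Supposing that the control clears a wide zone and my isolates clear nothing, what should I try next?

I would be trusting a borrowed threshold, beneath which real activity leaves no trace. My control is the well-outlined cell, and a modest producer is the vesicle or partial rescuer. Incompletely inhibited enzyme probably still protects the lawn, so I could abandon useful isolates. Neither parallel tells me what to adjust, though. That comes from knowing the assay.

With Streptomyces, 6 µg/mL can miss weak activity visible at 60, and a strong control doesn't expose the gap. For Micromonospora this is only a suspicion, which I'll test on matched plates at 0, 6 and 60 µg/mL. The lawn must grow evenly at 60, and sterile plugs must leave it intact. A hidden inhibitor should give a zone at 60 and none without penicillin. Isolates blank throughout will be entered as "not detected", with medium, age and doses.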